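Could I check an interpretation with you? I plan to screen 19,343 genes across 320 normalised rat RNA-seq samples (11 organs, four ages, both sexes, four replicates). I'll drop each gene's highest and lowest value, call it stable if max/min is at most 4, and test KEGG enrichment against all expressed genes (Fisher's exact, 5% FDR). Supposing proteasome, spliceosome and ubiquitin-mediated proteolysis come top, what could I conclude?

The obvious reading is that the genes varying least across organs, ages and sexes are disproportionately those for basic protein turnover and RNA processing. That makes biological sense, since every cell has to splice transcripts and degrade proteins.

Could the fourfold cutoff and the trimming have produced that ranking? Both are arbitrary, and changing them would certainly change how many genes pass. But to overturn the interpretation, these pathways would have to owe their enrichment to genes sitting just inside the boundary, with unrelated pathways replacing them when it moved. That seems unlikely. Each contains dozens to over a hundred broadly required genes, whereas tissue-specific genes often vary a hundredfold or more and would fail any sensible cutoff. Dropping two of 320 values only forgives isolated outliers, and it cannot hide an organ difference spanning roughly 30 samples. Other reasonable settings would mostly shift the P values and reshuffle the leaders.

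So the straightforward reading holds. You could conclude that genes expressed stably across these rat organs, ages and sexes are enriched for core splicing and protein degradation machinery, consistent with housekeeping roles.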